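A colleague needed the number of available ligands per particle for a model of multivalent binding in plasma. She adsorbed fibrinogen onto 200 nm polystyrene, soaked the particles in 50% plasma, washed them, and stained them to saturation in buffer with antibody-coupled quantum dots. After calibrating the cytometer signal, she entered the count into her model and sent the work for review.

The count describes washed particles and may be ten to twenty times too high for this model. Washing removes the loosely associated proteins thought to cover epitopes in plasma. Staining with 50% plasma still present usually yields a twentieth to a fifth of the buffer fluorescence, even without free target.

She should repeat the titration in buffer and in fibrinogen-depleted plasma, allowing an agitated hour at 37 °C and omitting the final wash. Both series need identical settings and about 10¹¹ particles/mL, so that each event pools enough particles to be detected. The calibrated plasma plateau is the better model input.

Her existing sample remains useful. If it matches particles that never met plasma, the epitopes survived exposure. She should also move prestained, washed particles into plasma to check for quenching, and assay leftover fibrinogen to exclude competition.

A blanket correction would be unsafe because the typical drop is known from few systems. Even her new count will describe antibody access, so receptor binding needs its own test.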